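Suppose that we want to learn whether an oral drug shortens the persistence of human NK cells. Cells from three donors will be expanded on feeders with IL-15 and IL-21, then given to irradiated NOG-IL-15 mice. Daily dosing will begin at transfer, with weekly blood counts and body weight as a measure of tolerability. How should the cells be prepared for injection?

The design moves living material between very different environments. Physiology often lags behind such a move, so earlier conditions help to decide the outcome. Nematodes reared at 24°C instead of 20°C, for example, rarely form large stress granules in the gonad core after an identical heat shock, possibly because they have acclimated.

For these NK cells, the earlier environment is strongly stimulating, and the known consequence falls on the recipient. Freshly harvested cells can cause weight loss within 24–48 hours, severe with some donors, probably because they arrive activated. Since this coincides with the first doses, a tolerable drug could be blamed.

The preparation should therefore end with 2–4 days without cytokines. After about fourteen days of expansion, wash the cells and reseed at one million per mL in RPMI with 10% serum, starting with a 48-hour rest. On evidence from one laboratory, resting can prevent both weight loss and IFN-γ release while preserving persistence. Before introducing the drug, pilot each donor's rested cells in irradiated mice, and extend the rest to four days if weight still drops.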